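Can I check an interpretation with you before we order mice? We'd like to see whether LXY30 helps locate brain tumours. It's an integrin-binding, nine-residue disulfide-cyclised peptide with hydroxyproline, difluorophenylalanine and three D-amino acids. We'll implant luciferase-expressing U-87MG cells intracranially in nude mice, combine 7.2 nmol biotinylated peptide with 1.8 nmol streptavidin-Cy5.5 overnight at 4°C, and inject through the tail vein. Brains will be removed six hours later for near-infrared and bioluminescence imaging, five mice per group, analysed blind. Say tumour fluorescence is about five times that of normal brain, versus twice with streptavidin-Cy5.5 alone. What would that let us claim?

Fluorescence reports where the dye is, so the first question is whether the peptide stays intact long enough to direct it. Breakdown would matter if most of the peptide were lost before the complex reached the tumour. That is unlikely for a small cyclic peptide with three D-amino acids and other unusual residues, which is a poor substrate for plasma proteases. Plasma is also only weakly reducing, biotin binds streptavidin very tightly, and the 4:1 loading provides up to four peptides per complex. Moreover, losing the peptide would leave something resembling the streptavidin control, pulling the ratio towards two. It would not readily explain a rise to five.

The second question is passive leakage. Intracranial U-87MG tumours have permeable vessels, so a protein of roughly 60 kDa can accumulate without binding anything. Streptavidin-Cy5.5 alone measures this contribution, and its twofold contrast is consistent with it. Four short peptides add only modestly to the carrier's size, so a change in leakage or clearance is unlikely to account for a further 2.5-fold gain. Comparable absolute signals in normal brain would confirm that the gain comes from the tumour.

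Provided the fluorescence coincides with the bioluminescence, the result would support the claim that LXY30 targets the labelled complex to orthotopic U-87MG tumours and helps locate them in excised brains at six hours, with about 2.5 times the contrast of the carrier alone. The design is sound for that purpose, and ordering the mice is reasonable. Attributing the uptake specifically to integrin binding would take a scrambled-peptide or competition group, while crossing an intact blood–brain barrier and imaging through the skull would remain separate claims.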